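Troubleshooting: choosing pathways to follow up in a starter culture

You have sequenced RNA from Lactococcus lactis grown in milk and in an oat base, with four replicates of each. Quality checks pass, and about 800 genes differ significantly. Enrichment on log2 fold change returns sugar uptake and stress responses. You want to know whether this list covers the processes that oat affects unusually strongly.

Likely problem: Fold change partly reflects transcriptional plasticity (TP), a gene's general variability across conditions. Habitual movers fill the list and bury tightly controlled pathways. Shrinkage only addresses replicate noise.

Fix: Regress out TP, estimated from several hundred L. lactis samples spanning diverse conditions.

1. Filter out short or poorly detected genes and poor samples. Normalize by trimmed mean of M-values and calculate reads per kilobase per million (RPKM).
2. Fit each gene's standard deviation of log2(RPKM + 1) against its mean by LOESS (span 0.7, degree 1). TP is the residual plus the average fitted value.
3. For significant genes, fit log10|log2 fold change| against log10(TP) (span 0.5, degree 1), treating increases and decreases separately.
4. Rerun enrichment on sign × (10^e + 10^m), where e is the residual and m is that direction's mean fitted value.

Check: Absolute scores should no longer correlate with TP. Pathway-level validation is limited, so confirm new hits independently. If no diverse compendium exists, keep the original ranking.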